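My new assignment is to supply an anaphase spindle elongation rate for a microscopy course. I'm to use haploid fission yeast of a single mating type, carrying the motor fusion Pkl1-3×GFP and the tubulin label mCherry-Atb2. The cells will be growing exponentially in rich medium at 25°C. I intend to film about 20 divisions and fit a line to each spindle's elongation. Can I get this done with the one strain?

I remember this fusion for what it does in the first meiotic division of fission yeast. There it draws out metaphase and leaves the metaphase spindle short, with no warning from growth or spore counts. It also gives microtubule protrusions from nearly every meiosis I anaphase spindle, and from the occasional mitotic one on malt-extract mating medium. For work in those conditions, I would film untagged cells alongside and compare each phase.

My cells, though, are haploids with no mating partner, multiplying in rich medium. Every division will be mitotic. In that setting, Pkl1-3×GFP cells have normal spindle dynamics and no protrusions, so the known behavior of this very fusion covers the measurement I need.

That leaves the routine work. I'll collect a stack each minute, measure pole-to-pole length in the tubulin channel and fit the steadily rising part of anaphase for each cell. Then I'll give the course the mean slope in micrometers per minute, with its spread and the temperature. One strain is enough, and I'll start the culture tonight.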